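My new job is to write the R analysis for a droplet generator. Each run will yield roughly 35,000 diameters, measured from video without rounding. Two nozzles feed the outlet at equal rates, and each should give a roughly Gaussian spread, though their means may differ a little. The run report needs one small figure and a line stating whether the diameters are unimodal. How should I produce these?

The tempting route is to draw a density and count its humps. But then the answer depends on the resolution of the drawing as well as on the data. Every such curve borrows from neighbouring values, and too much borrowing levels the low ground between close peaks. Having plenty of points doesn't assure me that a default is fine enough.

If their spreads were equal, my nozzles would produce two true modes once their means differed by more than 2 within-nozzle SD. Yet default `vioplot` can still show one hump at about 2.5 SD with a sample like mine, probably because it oversmooths. I'd be certifying bimodal runs as unimodal.

So a single hump won't be allowed to decide that line. The script will call `diptest::dip.test` and print the p-value, with `DataVisualizations::MDplot` as the figure and a fine histogram for comparison. To learn its sensitivity, I'll simulate 35,000 diameters from one group and from pairs 2 to 3 SD apart, about 100 times per setting. Negative runs will read "no evidence of multimodality", with the functions named and the detectable separation stated.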